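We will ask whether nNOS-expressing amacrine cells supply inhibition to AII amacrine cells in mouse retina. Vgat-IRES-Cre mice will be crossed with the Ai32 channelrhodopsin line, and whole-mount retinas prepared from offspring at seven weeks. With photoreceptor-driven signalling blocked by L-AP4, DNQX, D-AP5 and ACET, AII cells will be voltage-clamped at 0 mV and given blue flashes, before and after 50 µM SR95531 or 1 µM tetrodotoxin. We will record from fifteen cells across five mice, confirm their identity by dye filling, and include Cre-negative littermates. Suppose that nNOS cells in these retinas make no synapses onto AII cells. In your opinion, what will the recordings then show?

The result depends on which cells express channelrhodopsin. VGAT loads both GABA and glycine into vesicles, so this cross labels inhibitory amacrine cells broadly, with nNOS cells forming only a small subset. Blue light will depolarise the others directly, and the glutamatergic drugs will not stop them releasing transmitter. AII cells have GABA-A receptors and receive synapses from other amacrine types, so those inputs remain available.

The controls cannot identify the source. SR95531 identifies the receptor, tetrodotoxin tests dependence on spikes, and Cre-negative littermates test dependence on channelrhodopsin. AII cells will express the channel too, although their own photocurrent should be small near 0 mV. Attributing inhibition to nNOS cells would require a selective driver such as nNOS-CreER, with its expression verified, or loss of the response after selectively removing those cells.

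Even without any nNOS synapses, I therefore expect light-evoked outward inhibitory currents in Cre-positive retinas, largely or partly blocked by SR95531, possibly reduced by tetrodotoxin, and absent from Cre-negative littermates. The recordings could easily be mistaken for evidence of the proposed connection.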